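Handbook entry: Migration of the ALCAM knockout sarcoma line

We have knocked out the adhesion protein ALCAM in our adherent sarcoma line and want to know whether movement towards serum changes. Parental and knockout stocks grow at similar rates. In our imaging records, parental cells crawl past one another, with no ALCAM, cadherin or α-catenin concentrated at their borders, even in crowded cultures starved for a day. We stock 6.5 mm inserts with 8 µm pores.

Most people would starve the flasks, detach the cells and load them straight above serum, and for this line that is the right choice. It becomes misleading when control cells are held back by junctions, because detachment removes that restraint and lets them migrate like knockouts. Those lines need about 12 hours as a dense, serum-free layer on the insert first. Our parental cells build no junctions even when crowded and starved, so there is nothing for that wait to restore.

1. Starve both lines overnight in their flasks for the same length of time. This reduces background stimulation by serum.
2. Detach them gently, stop the trypsin and wash them into serum-free medium. Any serum carried into the upper chamber would weaken the gradient.
3. Count live cells and adjust both suspensions to the same concentration, since unequal loading would look like a change in migration.
4. Put 600 µL of medium with 10% serum in each lower well. Include serum-free wells for both genotypes to show how much movement occurs without attractant.
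5. Add 40,000 cells in 200 µL to each insert and start timing at once. Check underneath for bubbles, which cut off contact with the lower medium.
6. Fix all inserts together, starting with a 6-hour run. If too few cells cross to count reliably, use 10–24 hours for both lines next time.
7. Swab the upper surface, stain the membrane and count the underside in preset fields. Swabbing removes cells that never crossed, and preset fields prevent selective counting.
8. Divide the knockout count by the matched parental count, and repeat on separate days. Pairing allows for daily variation in overall migration.

If parental cells respond to serum and the ratio stays near one, report no detectable effect of ALCAM loss on chemotaxis under these conditions.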